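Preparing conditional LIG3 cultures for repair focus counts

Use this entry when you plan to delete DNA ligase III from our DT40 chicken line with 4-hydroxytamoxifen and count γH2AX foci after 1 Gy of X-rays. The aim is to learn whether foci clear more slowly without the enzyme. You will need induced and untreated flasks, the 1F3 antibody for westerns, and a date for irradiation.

1. Judge depletion by plasmid joining. Extract activity collapses by days 2 to 3 while the band persists, so the western alone makes you start late.
2. Prepare dialyzed, high-salt whole-cell extracts on days 0, 2 and 3. These span the decline.
3. Mix 0.5–2 µg with 50 ng SalI-cut pSP65 in ligation buffer for one hour at 25°C, deproteinize, and run on 0.7% agarose. The products mainly report LIG3, whereas intact cells also repair with other ligases.
4. Blot the same preparations, running day 0 dilutions in both assays. Results differ between labs, so you need the comparison for our cells.
5. Test 5 µg depleted extract with and without 5 ng purified LIG3β. Joining only after add-back shows that ligase activity is what is missing.
6. Monitor apoptosis in both flasks. It starts around day 4 after induction and produces its own γH2AX signal.
7. Expect activity to drop well before the band does, and on that basis irradiate and fix the cells within days 3 to 3.5.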